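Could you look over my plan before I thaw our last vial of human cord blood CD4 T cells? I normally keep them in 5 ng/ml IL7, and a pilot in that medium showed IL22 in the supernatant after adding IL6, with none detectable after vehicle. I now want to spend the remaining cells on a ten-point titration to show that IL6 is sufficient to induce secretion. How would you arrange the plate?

Trade some doses for an arm without IL7. Your survival supplement may amplify IL6 while inducing nothing itself, and vehicle subtraction would leave that boost in your answer. Wash the cells, then test 0, 1, 10 and 50 ng/ml IL6 both with and without 5 ng/ml IL7. Subtract each arm's own zero-dose mean. The rise without IL7 addresses sufficiency, and any additional rise with it estimates the interaction. Count live cells in every well and repeat the comparison per viable cell, since death after withdrawal can imitate synergy.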